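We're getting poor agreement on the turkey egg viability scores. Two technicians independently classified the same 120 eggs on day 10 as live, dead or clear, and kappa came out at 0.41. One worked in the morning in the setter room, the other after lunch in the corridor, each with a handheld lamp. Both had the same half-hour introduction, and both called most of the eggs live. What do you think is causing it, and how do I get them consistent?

My best bet is that they were seeing different things, because room lighting, lamp brightness and lamp position all affect how well vessels show through speckled turkey shells. Loose criteria come next, since half an hour is little training for separating early deaths from clears. Real changes between morning and afternoon will be negligible.

Kappa also runs low when one category dominates. If both called 85% live, a kappa of 0.41 would mean about 84% raw agreement, so things may be less bad than they sound.

First cross-tabulate their calls. Disagreement mostly between dead and clear suggests definitions, while one person consistently finding more live eggs suggests viewing conditions. Then have both rescore about 30 eggs blind, including the disputed ones, in one dark room with one lamp. If the disagreement disappears, conditions were probably responsible, though older embryos are also easier to read.

To get them consistent:

- Use one darkened station with a fixed, mains-powered LED candler and an opaque collar, keeping trays out for no more than about ten minutes.
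- Post definitions with photographs. Live means distinct branching vessels or movement, dead means a blood ring or an embryo with degenerated vessels, and clear means no visible development. Clears can include very early deaths as well as infertile eggs.
- Allow an uncertain call with a recheck two or three days later, so nobody has to guess.
- Have them score 30 to 40 eggs together and open the dead, clear and doubtful ones, because immediate feedback teaches fastest.

Retest independently on about 60 new, coded eggs, with roughly half dead or clear. Aim for kappa around 0.8, report raw and per-category agreement alongside it, and open a sample, since two people can agree and both be wrong. If dead versus clear remains the sticking point, candle simply for live or not live and classify the rest at breakout.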